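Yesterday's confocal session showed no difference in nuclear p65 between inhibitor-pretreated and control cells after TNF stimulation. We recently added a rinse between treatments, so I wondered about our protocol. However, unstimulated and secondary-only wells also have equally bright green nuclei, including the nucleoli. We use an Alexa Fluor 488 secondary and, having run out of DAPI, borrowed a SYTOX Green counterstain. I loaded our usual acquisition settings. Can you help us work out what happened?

The SYTOX Green is almost certainly masking your p65 signal. It excites at 488 nm and emits at nearly the same wavelength as Alexa Fluor 488, so your usual settings collect both. It also binds RNA, explaining the bright nucleoli. These images therefore cannot tell you whether the inhibitor worked, but a SYTOX-only well will confirm the cause.

- The cleanest fix is to stain spare or new wells using Hoechst 33342 or DAPI at about 1 µg/mL for 10 minutes. Far-red DRAQ5 also works.
- If SYTOX is your only counterstain, switch to an Alexa Fluor 647 secondary and scan sequentially.
- To rescue the existing samples, try restaining with p65 primary and a 647 secondary, although the original secondary may reduce binding. Washing is unlikely to remove enough SYTOX, and spectral unmixing is unreliable with dyes this similar.

Before imaging the full set, check that secondary-only nuclei are dark in the p65 channel and that p65 moves from cytoplasm to nucleus after 20 to 30 minutes of TNF. Then compare nuclear to cytoplasmic ratios at fixed, unsaturated settings.

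The rinse didn't cause the green nuclei, but it could wash out a reversible inhibitor. Include the inhibitor in the TNF medium next time, or run rinsed wells with and without it added back.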